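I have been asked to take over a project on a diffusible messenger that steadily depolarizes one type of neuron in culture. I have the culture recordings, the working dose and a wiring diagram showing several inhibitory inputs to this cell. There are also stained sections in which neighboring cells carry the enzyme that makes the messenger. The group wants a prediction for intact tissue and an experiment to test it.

My first thought was to predict the culture response minus some inhibition. But dissociation took away the neighbors' secretions along with their synapses. If they release the messenger continuously, the response in tissue may already be saturated, so I should predict a smaller shift, possibly none. This is occlusion, and a flat trace alone could not distinguish it from opposing input.

I therefore need to turn off the tissue's supply and try the same dose again. I will incubate some preparations with a synthesis inhibitor that spares the downstream targets, and others with vehicle for equally long. I will lengthen the incubation until any recovered response levels off.

For each cell, I will subtract the potential before dosing from the potential at fixed times afterward, measuring between spikes. If inhibited tissue responds more than vehicle tissue and approaches the culture value, occlusion is supported. Its baseline should also be more negative.

If nothing returns, I will examine incomplete inhibition, drug access, opposing synapses and changes caused by culturing. The evidence for this approach is narrow, so my prediction needs testing here.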